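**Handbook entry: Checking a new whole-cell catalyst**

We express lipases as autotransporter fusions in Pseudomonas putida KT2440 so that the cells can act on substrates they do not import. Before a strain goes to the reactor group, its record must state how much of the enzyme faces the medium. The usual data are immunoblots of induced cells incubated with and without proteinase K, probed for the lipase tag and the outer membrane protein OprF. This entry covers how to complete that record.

These blots show the combined loss of enzyme cut at the surface and enzyme reached through damaged envelopes. The fusion itself can cause that damage, and an anchored protein may miss it. In E. coli, OmpA can stay almost whole while a soluble periplasmic protein drops by nearly half. Do not assume that its relative OprF is a safer guide.

1. Divide each induced culture in two. Give one portion 100 µg/ml proteinase K and the other buffer, hold for 30 minutes at 37 °C, and add PMSF. Pairing keeps expression equal.
2. Probe both for the fusion, OprF and a soluble periplasmic protein such as SurA. This is the essential step, since the soluble marker reveals internal loss. An empty-vector strain lacks the fusion's stress and cannot substitute.
3. Calculate treated divided by mock for the fusion (F) and soluble marker (S), using replicates to judge scatter.
4. Credit exposure only if F is clearly below S. Enter "not demonstrated" if they are similar, because leakage could explain everything. Enter "undetermined" for partial loss with only OprF as a control.
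5. For supported cases, estimate exposure as 1 − F/S. Label it rough, as it rests on the unvalidated assumption that internal fusion and marker disappear equally. With low S, omit the number and try less inducer or 60 minutes of digestion on ice.
6. Immunostain unpermeabilized cells with displayed and periplasmic controls for independent confirmation. A negative result alone may mean a buried tag.
7. Look for elongation under phase contrast, because growth curves can miss stress.

The evidence comes from a few E. coli constructs, so verify that your Pseudomonas marker is digestible in lysed cells. Test the lipase likewise, since resistant cargo understates exposure, and examine the medium if it may be shed.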